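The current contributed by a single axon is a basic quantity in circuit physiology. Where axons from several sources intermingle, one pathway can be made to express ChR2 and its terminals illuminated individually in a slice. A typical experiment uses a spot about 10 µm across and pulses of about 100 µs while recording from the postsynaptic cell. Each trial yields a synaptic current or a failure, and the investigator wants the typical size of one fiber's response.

Measure this response on the plateau of each terminal's recruitment curve. The electrical convention of working at 50% failures relies on a full spike entering a resting terminal. Weak light may instead depolarize the terminal slowly, limiting calcium entry and releasing about one vesicle. Successes can then be late, jittery and only around 40% of the unitary amplitude.

1. Locate an isolated responsive spot. Increase pulse energy (power × duration) from below threshold, recording 80–100 trials at each level.
2. Detect events for at least 10 ms after the pulse, so that small, late ones are counted. Make separate plots of failure rate, success amplitude, latency and jitter, the standard deviation of latency.
3. Fit a sigmoid to mean response against energy. To compare sites, divide energy by the half-recruitment value. That value can differ about twentyfold, so calibrate every terminal.
4. Select the lowest energy at which success amplitude and failure rate are both stable and timing is tight. Latencies of 1–2 ms and jitter of 0.1–0.2 ms are rough guides. Some failures may persist.
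5. Calculate unitary amplitude from plateau successes alone. Growth just above threshold does not establish a second fiber, but another step beyond the plateau should raise suspicion.
6. Verify isolation at the working energy by displacing the spot in 2 µm steps. Responses should cease within about one diameter. Avoid surplus energy, which enlarges the activated area after ChR2 at the center has saturated.
7. Confirm that TTX eliminates the response, bearing in mind that dependence on sodium channels does not prove normal release. Compare amplitudes with miniature and electrically evoked currents as well.

Support for the near-threshold effect comes mainly from one synapse type, results elsewhere are mixed, and the mechanism is inferred. It may not apply to illumination of somata or distant axons, other opsins, longer pulses, or recordings with potassium channel blockers. Let the curve measured under your own conditions decide.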